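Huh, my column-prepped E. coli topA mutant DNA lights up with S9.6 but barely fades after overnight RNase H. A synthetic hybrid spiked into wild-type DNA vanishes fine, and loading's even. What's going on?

My best bet is double-stranded RNA carried through the column. S9.6 also binds it, it can survive both the kit's RNase A and your RNase H, and even DNA loading won't tell you how much is present. Your spike shows that the enzyme works, though only in the wild-type prep.

- To test for RNA, digest about 300 ng of mutant DNA with 2 U of RNase III plus RNase T1 for three hours at 37°C, then clean it up. Use magnesium buffer, as manganese relaxes RNase III specificity. If the signal drops, make this routine for every strain.
- Less likely, the mutant prep carries an inhibitor such as guanidine or EDTA. Spike your synthetic hybrid into that DNA, and if it survives RNase H, ethanol precipitate the prep and wash it well.

You can settle both on one blot by running mock, RNase H, RNase III/T1 and all three enzymes, alongside the spiked mutant with and without RNase H. Include the synthetic hybrid with III/T1 to confirm it survives. Count only signal that withstands III/T1 and then disappears with RNase H. If the triple digest isn't nearly blank, add enzyme or time.

Don't substitute a wild-type background or rescue by RNase HI overproduction for these digests. The RNA signal can also rise in topoisomerase mutants and fall with rescue, possibly because R-loops cause structured RNA fragments to accumulate.

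If little survives III/T1, the mutant may still have R-loops, since they can be lost during column preps, especially with low-salt RNase A. In that case, try gentle SDS and proteinase K lysis with phenol extraction, followed by DRIP-qPCR at an rrn operon.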